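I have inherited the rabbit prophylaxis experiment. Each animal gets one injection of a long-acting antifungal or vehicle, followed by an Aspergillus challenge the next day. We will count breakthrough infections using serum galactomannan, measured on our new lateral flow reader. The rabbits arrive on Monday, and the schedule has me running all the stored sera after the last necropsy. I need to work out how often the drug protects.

What would a positive actually mean? Some uninfected rabbits have persistently high galactomannan, and I would score them as breakthroughs. Discovering that after necropsy leaves me short of animals, and subtracting background could hide real infections.

I will run strips during acclimatization, using a prespecified cutoff checked for this reader, then rebleed positives and replace any that stay positive. Since dosing precedes challenge, I must read a second baseline before randomizing and injecting. Later sera can wait. How common this is remains unclear, so Monday's animals will tell me whether I need spares.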